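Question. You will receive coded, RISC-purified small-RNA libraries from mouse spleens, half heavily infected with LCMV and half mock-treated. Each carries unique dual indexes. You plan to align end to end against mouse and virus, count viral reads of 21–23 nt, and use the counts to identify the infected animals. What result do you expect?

Model answer. Index hopping could put viral reads into mock libraries, but unique dual indexes allow those reads to be discarded.

The count relies on a size window, which pools all species that fit it. That misleads when the sum is attributed to one of them, as when a peak from glass vials emerges alongside arginine in chromatography and is reported as arginine.

Pooling is likely here. Abundant LCMV 5′-end fragments with a non-templated G, apparently largely Dicer-independent, survive RISC purification and spread from 20 nt into the window. An siRNA estimate would need them identified by soft clipping and counted apart, with the siRNA-rich termini left unmasked.

However, this count only identifies infection, and either kind of viral RNA is evidence of that. I expect clear counts in infected spleens and near-background counts in mocks, and would run the analysis as planned.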